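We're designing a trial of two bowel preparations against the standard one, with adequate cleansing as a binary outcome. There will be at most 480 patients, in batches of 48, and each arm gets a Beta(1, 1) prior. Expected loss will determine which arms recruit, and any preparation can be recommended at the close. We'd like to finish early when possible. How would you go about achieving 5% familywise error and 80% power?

Reviewers often fear that a Bayesian prior will favour the new treatments, but you give every arm the same flat one.

The more consequential feature is that effort gets withdrawn from questions that appear answered, while those answers remain in force. Any such scheme treats its mistakes unevenly. An ambiguous estimate earns more data, but a confidently wrong one may earn none.

With a look at 48, each preparation has about sixteen patients. A new one that shines by chance may stop recruiting and still be recommended. A standard arm that stumbles may be left as an unduly easy comparator. Both would tilt you towards replacing a perfectly good preparation.

That is the probable, though untested, explanation for an effect you need to design around: dropping arms by expected loss can take familywise error beyond its target, even without early stopping or any change to the final rule.

Establish first that a one-stage trial of 480 has enough power and some type I error in reserve. Then introduce dropping, still enrolling all 480, and postpone the first look by one batch at a time until null error is within 5%. No universal size works, so let the simulation choose. Confirm power, and store the gains and best decisions at every stage.

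Only then tune C/Q, the cost of a stage divided by the loss from a wrong decision. Replay the stored trials, stopping when the expected gain in the probability of a correct decision is at most C/Q. Select the largest value satisfying both targets, and test it on 5,000 fresh trials per scenario.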